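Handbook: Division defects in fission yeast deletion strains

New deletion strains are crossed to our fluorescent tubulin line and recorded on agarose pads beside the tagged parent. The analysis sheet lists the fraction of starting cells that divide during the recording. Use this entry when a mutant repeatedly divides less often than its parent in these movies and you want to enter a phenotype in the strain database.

Most people would first confirm that both strains had the same exposure and then test the difference. However, a deletion that merely weakens tolerance of excitation light will pass that test on every repeat.

1. Prepare two pads per strain from the same cultures. Record one and keep the other in a dark incubator at the same temperature. The dark mutant pad matters most, because a healthy parent cannot show what the mutant tolerates.
2. Take brief transmitted-light snapshots of marked fields at the start and end. These let you score division on all four pads without a movie.
3. Subtract the mutant's dividing fraction from the parent's under each condition. The dark gap measures the deletion's own effect.
4. Subtract the dark gap from the recorded gap to estimate the contribution of imaging. The approximate standard error is √[Σp(1−p)/n], summed over the four pads, with p the dividing fraction and n the cells scored. Check that independent cultures agree.
5. Enter "division defect" if a gap persists in darkness. Enter "imaging-dependent" if it vanishes and its confidence interval excludes a meaningful defect. A wide interval calls for more cells.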